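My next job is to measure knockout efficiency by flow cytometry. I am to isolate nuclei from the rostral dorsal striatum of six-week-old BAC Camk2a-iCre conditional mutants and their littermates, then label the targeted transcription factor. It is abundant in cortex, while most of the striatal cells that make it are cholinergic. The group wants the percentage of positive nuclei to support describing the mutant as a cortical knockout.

I should expect that percentage to drop sharply. Calling this a cortical knockout assumes Cre spares the cholinergic interneurons, but this line recombines in about eight of every ten.

I can estimate the drop from two fractions. One is f, the share of factor-positive cells that are cholinergic in controls. The other is r, the share of cholinergic cells marked in a reporter cross. Provided the remaining expressing cells are spared and old protein is gone, mutants retain about 1 − f × r of the control count. If f were 0.9 and r were 0.8, a little over a quarter would remain, though my locus may recombine more or less readily than the reporter.

The cytometer alone won't tell me whether missing events are dead cells or living cells without the factor. I'll therefore fix one hemisphere per mouse, stain matched sections for the factor and choline acetyltransferase (ChAT), and count each per square millimeter. If ChAT density holds while those cells lose the factor, I'll report deletion in surviving striatal interneurons and ask the group to drop the cortical label.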